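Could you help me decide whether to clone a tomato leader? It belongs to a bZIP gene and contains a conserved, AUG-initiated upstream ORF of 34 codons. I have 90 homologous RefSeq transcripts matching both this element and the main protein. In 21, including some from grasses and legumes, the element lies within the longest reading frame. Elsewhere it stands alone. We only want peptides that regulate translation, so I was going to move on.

Real regulatory uORFs can appear joined to the main ORF in about a quarter of homologous transcripts, even in distant plants, because their genes also yield fused splice variants. Your fraction, fused / (fused + separate), is 21/90, or 0.23. That is below 0.3, the empirical cutoff that keeps known plant regulators.

Protein fragments can score similarly, and support near the cutoff rests on one family, so call yours unresolved and clone it. Compare native and frameshifted uORFs in a reporter, preserving start and stop. Higher mutant translation supports sequence-dependent repression.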